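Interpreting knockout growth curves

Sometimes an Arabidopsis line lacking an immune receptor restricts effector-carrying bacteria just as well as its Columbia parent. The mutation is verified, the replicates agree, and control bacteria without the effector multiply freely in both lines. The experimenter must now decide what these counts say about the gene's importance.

Repeat the comparison slightly warmer before inferring fixed redundancy, because backups can fail before the receptor does. Columbia lacking RPS4 can resist DC3000(avrRps4) at 22°C, helped partly by its accession-specific SNC1 gene, yet become wholly susceptible at 24°C. Measure RPS4 near 24°C, and try both temperatures for other receptors, making sure wild type stays resistant. At each, calculate empty-vector minus effector mean log10 counts. The knockout's shortfall relative to wild type estimates the gene's nonredundant contribution. Experience varies among laboratories, so verify the shift in your own plants.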